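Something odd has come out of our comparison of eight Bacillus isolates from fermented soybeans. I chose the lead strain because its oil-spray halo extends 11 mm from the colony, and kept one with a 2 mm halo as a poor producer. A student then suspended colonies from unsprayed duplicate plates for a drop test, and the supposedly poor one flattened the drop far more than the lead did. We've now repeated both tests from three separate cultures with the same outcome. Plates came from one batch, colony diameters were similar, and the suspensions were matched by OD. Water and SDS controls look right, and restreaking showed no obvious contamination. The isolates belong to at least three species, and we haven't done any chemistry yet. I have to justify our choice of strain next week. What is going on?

Most likely both results are real, and the tests measure different things. A halo reflects surfactant that has moved out across the agar, so it favours soluble, mobile molecules, whereas a colony suspension samples what stayed with the cells. Your lead may release most of its product while the other retains it, possibly because it is less soluble, though that needs chemistry to confirm. Different Bacillus species make different lipopeptide mixtures, which vary in mobility and potency, so halos alone can misrank them however often you repeat the test. Less likely, cells or their slime are affecting the drop directly.

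To separate these, grow both in your intended production medium, in triplicate, for 48 to 72 hours. Drop-test whole culture, cell-free supernatant and washed cells restored to the original volume, alongside a medium blank and a known nonproducer. Also spin down a colony suspension today and test the liquid. Activity there means an extractable product was held in the colony, while activity only in the resuspended pellet suggests it is cell-bound or poorly soluble in water.

Then test twofold dilutions of the broth supernatants, because drop flattening plateaus at high concentrations. If you need a secreted product, choose the strain that stays active at the greatest dilution, and include the other six, since they may be misranked too. If it's close, precipitate at pH 2 overnight in the cold, redissolve at pH 8 and compare again. LC-MS can identify the products later.

For next week, show separate rankings for all eight, using halos for reach across the surface and drops for activity recoverable from the colony. Don't average them or read either as yield. Justify the choice on supernatant activity, or present both strains as candidates if that isn't ready.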